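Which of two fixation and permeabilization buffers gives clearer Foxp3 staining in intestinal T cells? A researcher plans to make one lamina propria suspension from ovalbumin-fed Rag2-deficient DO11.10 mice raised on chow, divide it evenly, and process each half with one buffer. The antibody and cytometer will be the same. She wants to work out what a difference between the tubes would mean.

Write the true Foxp3+ fraction as B + A, background plus the change from feeding. On chow, this strain's gut B can exceed wild-type levels despite no thymic and few splenic Tregs. Labs differ, so estimating A requires measuring B locally, in the same tissue from diet-matched mice without antigen.

Here, however, both tubes come from one suspension. With detection efficiencies e1 and e2, they read e1(B + A) and e2(B + A). Their ratio is e1/e2, whatever produced the Tregs. Compare the halves directly and choose the buffer that separates positive from negative cells more cleanly.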